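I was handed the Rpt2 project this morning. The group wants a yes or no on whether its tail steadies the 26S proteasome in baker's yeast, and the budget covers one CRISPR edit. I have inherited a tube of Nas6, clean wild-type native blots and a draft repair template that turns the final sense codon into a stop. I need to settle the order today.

A blot showing no Nas6-driven dissociation can come from a shortened tail that still does its job. One missing residue is enough to expose Rpt3 or Rpt5, but Rpt2 responds only with its whole HbYX motif gone. This template could therefore give me a misleading no.

I'll move the stop two codons upstream, removing three residues. Will I have anything left to measure? Yes, that strain lives and makes sufficient 26S. Then I'll titrate Nas6 beside wild type, watching for double caps to fade as free regulatory particle accumulates. I should expect a subtler change than Rpt3 would give.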